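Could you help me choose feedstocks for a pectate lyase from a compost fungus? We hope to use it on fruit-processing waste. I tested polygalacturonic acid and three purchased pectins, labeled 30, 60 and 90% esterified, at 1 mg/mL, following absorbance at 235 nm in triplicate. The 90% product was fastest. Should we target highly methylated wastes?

Hold off, because your fastest pectin may simply have the shortest chains. Size can predict lyase activity better than methylation does, though not for every enzyme.

Expand to about fifteen pectins, including different products with similar esterification. Measure number-average molecular weight (Mn) by size-exclusion chromatography against pullulan. Labels can be wrong, so assay galacturonic acid (GalA), then methanol and acetate after saponification. Their molar percentages of GalA give methylation (DM) and acetylation (DA).

Repeat your assay, convert each predictor to z = (value − mean)/SD, and fit:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

Check that DM and Mn are not strongly correlated, and refit without each product in turn. If you cannot expand, compare only similarly sized pectins.

Next, run three similarly long pectins, near 0, 55 and 80% DM, from 0.01 to 2 mg/mL and fit v = Vmax·S/(Km + S). Methylation often affects mainly Km, so an advantage in dilute solution may disappear in concentrated waste. Choose by methylation only if the size-adjusted result and kinetics agree.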